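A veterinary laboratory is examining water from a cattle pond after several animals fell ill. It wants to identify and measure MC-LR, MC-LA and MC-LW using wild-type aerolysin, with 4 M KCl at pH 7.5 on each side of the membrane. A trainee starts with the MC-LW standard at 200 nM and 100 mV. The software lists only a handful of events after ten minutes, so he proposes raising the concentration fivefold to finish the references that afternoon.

**Question 1. Will more standard solve his problem?**

It will probably make matters worse. Aerolysin takes up microcystins efficiently and is slow to let go. In excess, they produce blockades with two levels that frequently do not clear, and a blocked pore registers few new events. MC-LW can do this at only 50 nM, especially at low voltage. He should inspect the current itself. Steps or long stretches away from baseline indicate that he should dilute and review the voltage. Clean, well-separated events would simply justify a longer recording, as rates under one per second are workable.

**Question 2. How should he record the references?**

He should restart with an open pore and fresh solution, putting at most 25 nM MC-LW in cis. MC-LR and MC-LA each get their own run at 50 nM. All three should be measured at 160 mV, which shortens the stay of hydrophobic MC-LW and keeps the references comparable. These amounts have limited support, so he should halve them if stepping persists.

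Each congener needs upward of 500 events, drawn from at least three pores, with durations of up to 10 seconds admitted. From open current I₀ and blocked current I, he calculates 100 × (I₀ − I)/I₀, expecting values between 40% and 60%. Gaussian fits locate the blockade peaks, and exponential fits describe the durations.

**Question 3. How does he get from those references to a result for the pond?**

He filters the water at 0.2 µm, brings it to 4 M with solid KCl, and records at 160 mV without concentrating it. He assigns populations chiefly by depth, because their durations overlap. An exponential fit of each population's inter-event times supplies a frequency to compare with blanks and its own matched calibration. A heavy bloom may need dilution into range. Successive spikes then confirm identities, since closely spaced peaks can drift in pond water. Field validation remains sparse, so a diagnosis warrants LC–MS/MS confirmation.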